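Water poured off a salty soil pellet takes organic carbon with it. After density separation in a sodium-rich liquid, rinsing probably disperses particles and dissolves organic matter, so the minerals seem poorer in carbon than they were. More generally, getting rid of a contaminant can cost whichever part of the target moves with it.

**Exercise**

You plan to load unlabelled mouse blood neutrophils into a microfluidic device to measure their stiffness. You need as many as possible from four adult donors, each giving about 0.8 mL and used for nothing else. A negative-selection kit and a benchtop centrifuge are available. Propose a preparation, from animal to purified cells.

**Solution**

Ask which contaminant could take neutrophils along. Platelets correspond to the salt, selection to the rinse, and platelet-coated neutrophils to the lost carbon. Such aggregates are common in mouse blood and lower recovery, probably by being discarded, so a routine preparation would waste scarce cells.

Soil can be left unwashed, but these cells must be purified, and gentle centrifugation clears only unbound platelets. Therefore deplete platelets before collecting the blood. Under an approved protocol, inject approximately 2 µg/g anti-GPIbα intravenously, several hours to a day ahead, and handle the mice gently because they bleed easily. Verify a fall exceeding 90% using CD41, bleed into anticoagulant, and count neutrophils on both sides of selection. Because the benefit is imprecisely known, first compare recovery, activation and stiffness with isotype-treated controls.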